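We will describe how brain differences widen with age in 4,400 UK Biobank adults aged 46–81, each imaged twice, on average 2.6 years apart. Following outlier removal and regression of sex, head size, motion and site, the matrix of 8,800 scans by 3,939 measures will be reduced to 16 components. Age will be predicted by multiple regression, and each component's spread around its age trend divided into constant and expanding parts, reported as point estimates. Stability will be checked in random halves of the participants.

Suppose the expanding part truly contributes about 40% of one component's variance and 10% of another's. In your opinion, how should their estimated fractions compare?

Your fractions depend on how residual variance changes with age, so I would ask whether any processing step also changes that relationship.

Outlier removal is the first candidate, because a fixed cutoff preferentially trims the ages with the widest spread. Aggressive trimming could flatten a real expansion. Ordinary removal of extreme values touches very little of the data, though, and each component pools many measures. It might shave a few points from 40%, but it would have to remove most of that expansion to erase your contrast.

Confound regression is the second. It removes average effects of motion and site, but can leave noisier measurements in older people, which would count as expansion. To close the gap, that noise would have to supply about a third of the weaker component's observed variance while sparing the other. That is unlikely for leading components unless one is dominated by artefact. Removing stable variation such as head size also changes the denominator, so your fractions describe the adjusted components. The age-prediction regression does not alter their spread.

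Finally, stacking both visits gives you closer to 4,400 independent observations than 8,800. Even so, over this age range I would roughly estimate a standard error of three to five percentage points per fraction, which is small beside a 30-point gap. Splitting by participant correctly keeps each pair of scans together.

I would expect the first component to show a clearly larger expanding fraction, near 40% against near 10%, with the same ordering in both random halves. The ratio need not be exactly four, since the smaller estimate is proportionally noisier. This supports your descriptive aim of showing which components widen more with age.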